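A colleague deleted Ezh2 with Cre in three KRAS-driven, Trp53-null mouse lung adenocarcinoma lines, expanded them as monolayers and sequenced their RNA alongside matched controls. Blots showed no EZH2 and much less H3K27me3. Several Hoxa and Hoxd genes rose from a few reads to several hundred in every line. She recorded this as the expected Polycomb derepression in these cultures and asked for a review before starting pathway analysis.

Her reading is sound. Hox induction becomes an unreliable positive control when this kind of tumor is studied as tumoroids or as cells sorted directly from mice. Hox genes can stay off there despite complete Ezh2 deletion, and null tumoroids hold on to H3K27me3 at the promoters concerned. Anyone demanding a Hox response from such samples could discard a good knockout.

These cells were grown as monolayers, however, which is the format in which Hox derepression is expected. The increase also reaches substantial counts in each line, so it cannot be dismissed as a ratio between two nearly empty measurements. The blots establish the deletion independently, and her conclusion is confined to the cultures she measured.

She should go ahead with the ordinary analysis. That means filtering out genes with low counts in both genotypes, fitting null against control with cell line as a blocking factor, and running enrichment on the ranked genes. The Hox result can stay in the report as a positive control, and it needs no additional chromatin mapping.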